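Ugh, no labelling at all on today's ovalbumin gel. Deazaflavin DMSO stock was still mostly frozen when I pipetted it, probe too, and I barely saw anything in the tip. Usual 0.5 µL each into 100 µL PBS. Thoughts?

You most likely added little or no catalyst or probe. Half a microlitre is marginal at the best of times, and DMSO crystals easily block the tip. Any liquid you did get from a partly frozen stock won't have been at the stated concentration either.

Thaw both completely at room temperature or in your hand, shielded from light, then vortex, spin down and check for crystals. Keep them off ice while you work, because DMSO freezes at about 18 °C. The stocks should still be usable.

For the repeat, make a master mix so you're pipetting at least 2 µL of each. For a single sample, dilute each stock twofold in DMSO and add 1 µL with a P2, which gives a tolerable 2% DMSO overall. Look for liquid in the tip, dispense below the surface and mix.

Load an old labelled sample alongside if you have one, and check total protein on today's gel or membrane to confirm the ovalbumin was there. If the old sample shows up but the repeat is blank, check the lamp and then try fresh probe and catalyst aliquots. If both are blank, look at the detection step. I'd expect thawing properly to fix it, though.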